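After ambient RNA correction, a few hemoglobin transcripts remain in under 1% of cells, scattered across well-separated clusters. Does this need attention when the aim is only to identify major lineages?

No, you can go ahead with annotation. A few hemoglobin transcripts in under 1% of cells, spread across unrelated clusters, are typical leftovers from lysed red cells. Ambient correction rarely removes every molecule, and this amount won't affect major lineages that already separate well.

Keep those cells and leave the correction settings alone, since stronger correction can remove real, weakly expressed markers. Label each cluster using several canonical genes. If hemoglobin genes turn up among your variable features, you can drop them from that list on the next run, but there is no need to recluster for this.

True erythroid cells would generally group together, with hemoglobin making up a large share of their counts alongside genes such as ALAS2 and SLC4A1. Your scattered, low counts don't fit that pattern.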